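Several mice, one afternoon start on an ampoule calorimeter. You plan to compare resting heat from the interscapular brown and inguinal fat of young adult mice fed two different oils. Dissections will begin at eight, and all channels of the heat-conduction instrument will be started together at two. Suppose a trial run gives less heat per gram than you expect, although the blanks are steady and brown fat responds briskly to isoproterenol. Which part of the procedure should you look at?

Look at where the tissue waits. Six hours on ice lowers basal heat output in mouse brown and inguinal fat, and that exposure comes before any instrument is involved. Changing to the mitochondrial preservation buffer BIOPS will not rescue chilled brown fat, which still loses about half its resting output. The brisk isoproterenol response does not clear your handling, because it persists when the baseline is depressed. Warm holding largely preserves basal heat. Put each weighed piece straight into DMEM at 37 °C, and have the ampoules loaded by two, within six hours of the first dissection.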